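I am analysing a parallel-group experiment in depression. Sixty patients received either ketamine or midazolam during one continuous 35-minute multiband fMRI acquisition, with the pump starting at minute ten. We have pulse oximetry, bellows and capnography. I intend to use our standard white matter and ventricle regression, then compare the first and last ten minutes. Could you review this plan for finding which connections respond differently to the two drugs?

Expand the cleaning before comparing arms. Ketamine disturbs physiology, and the resulting structured artefacts can resemble stronger connectivity. Tissue regression can yield mainly increases where independent component analysis (ICA) denoising yields mainly decreases. Substituting your recordings will not resolve this.

Obtain spatial ICA components for each acquisition, and verify the noise labels in both arms and periods. Your main regression should contain those noise time courses, 24 motion parameters, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2, all high-passed with the data at 0.01 Hz. Also run tissue-only, recordings-only and ICA-only versions, with motion in each.

To find out whether merely adding regressors matters, scramble the Fourier phases of the ICA and physiological regressors until each has |r| below 0.1 with its original. Add them to your standard model. An ICA-like outcome would point to indiscriminate signal loss.

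Under every version, calculate atanh(r_late) − atanh(r_early), and test within and between arms with false discovery rate correction. Report which signs agree. Examine each arm's physiology too, since midazolam generally disturbs it less and ICA might overclean that arm.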